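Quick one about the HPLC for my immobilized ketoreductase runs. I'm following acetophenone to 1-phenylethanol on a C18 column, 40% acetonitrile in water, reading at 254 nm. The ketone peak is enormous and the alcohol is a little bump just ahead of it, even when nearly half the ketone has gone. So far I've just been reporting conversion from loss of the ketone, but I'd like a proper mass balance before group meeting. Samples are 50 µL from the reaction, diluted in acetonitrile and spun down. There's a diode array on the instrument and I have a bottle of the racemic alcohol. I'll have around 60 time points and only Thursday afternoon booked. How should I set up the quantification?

Read the alcohol at 210 nm and keep the ketone at 254 nm, collecting both in one run. The alcohol absorbs very weakly at 254 nm, hence the bump.

- Run five mixed standards spanning 5 to 110% of your starting concentration, with a separate curve for each compound. The racemate is fine on C18.
- Dilute samples and standards identically, finishing near 40% acetonitrile for good peak shape and keeping peaks below about 1 AU.
- Inject a reaction blank to check for overlap at 210 nm.
- Prepare capped vials beforehand. Standards plus 60 five-minute runs take about six hours, so queue overnight or prioritise 30 points.

Report ketone plus alcohol against starting ketone. If that falls short, extract the beads with acetonitrile, since adsorption and evaporation both masquerade as conversion.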